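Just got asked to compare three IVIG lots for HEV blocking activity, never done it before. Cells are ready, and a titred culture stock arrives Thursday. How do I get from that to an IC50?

Run a focus-reduction neutralisation assay, with fixed virus, serially diluted IVIG and ORF2 staining as the readout. Before Thursday, ask how the stock was made. Supernatant HEV is quasi-enveloped and largely resists neutralisation, so all three lots could look inactive. Lysate-derived, non-enveloped virus is the usual choice. If you're getting supernatant, request lysate stock or the supplier's detergent-stripping method, then remove the detergent and retitre.

Working at your approved containment, usually BSL-2, seed 96-well plates the day before to be about half confluent. Make eight fourfold dilutions of each lot, starting at 5 mg/mL final IgG. Mix with enough virus for 100 to 200 foci per well, incubate for an hour at 37°C, and add to triplicate wells. Replace the medium the next day, then fix at four to seven days, matching the supplier's titration conditions. Permeabilise, stain for ORF2 and count foci, using a secondary cross-adsorbed against human IgG.

Every plate needs virus-only and uninfected wells. Include a known neutralising antibody or convalescent serum, anti-HEV-negative IgG or serum, and top-dose IVIG without virus to check toxicity. Spread replicates so that each plate carries all three lots.

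Calculate percent neutralisation relative to the virus-only wells and fit a four-parameter logistic curve against log IgG concentration, using the concentration in the virus and antibody mixture. Report the 50% point in µg/mL as a geometric mean with confidence intervals from three independent runs. Differences under about twofold are often assay noise. If a curve never reaches 50%, report the IC50 as above the top concentration. If the positive control also plateaus early, suspect residual enveloped virus.

Aliquot the stock on first thaw and make the first plate a pilot to confirm focus counts and dilution range. While you wait, an anti-HEV IgG ELISA on the lots will help centre the dilutions, since antibody content varies with donor origin.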